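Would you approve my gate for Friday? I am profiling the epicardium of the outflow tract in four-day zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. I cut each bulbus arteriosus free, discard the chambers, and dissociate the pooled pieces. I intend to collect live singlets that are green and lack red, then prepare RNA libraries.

Yes, use that gate. Rejecting red events causes trouble when you need ventricular epicardium, because some of those cells are faintly mCherry-positive and their loss probably tilts a whole-heart sample toward the outflow tract. You discard the ventricle and want only outflow tract cells, so that distortion cannot arise.

Set your thresholds with nonfluorescent and single-color hearts, collect the live EGFP-positive, mCherry-negative singlets, and let double positives go to waste. Run the routine check for epicardial marker enrichment and low sarcomeric transcripts, then report the sample as outflow tract epicardium.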